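Read hastily, a flash of calcium-indicator fluorescence through a running mouse's skull means that neurons fired. But calcium-insensitive fluorescent protein can flash too, possibly because vessels constrict and less blood absorbs the light. A violet reference wavelength may not correct it. My takeaway is that a convenient reference can miss what the tissue itself does to a signal.

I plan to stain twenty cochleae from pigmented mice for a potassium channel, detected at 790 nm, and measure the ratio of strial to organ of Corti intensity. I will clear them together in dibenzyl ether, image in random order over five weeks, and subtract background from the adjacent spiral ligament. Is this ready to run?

I am also trusting a stand-in for the background, which fails whenever the real one changes independently. My ligament is their violet reference, and storage time is their running. A glow confined to the stria would survive subtraction and inflate the later ratios, whatever the imaging order.

That glow does develop, for reasons unknown, after one to two weeks in this solvent. It appears at 647 and especially 790 nm and can exceed specific staining. So I will stagger staining and clearing, starting dehydration about three days before each session and imaging within a week. Controls lacking primary antibody will follow the same schedule, and nothing will be rocked, lest the organ of Corti rupture.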